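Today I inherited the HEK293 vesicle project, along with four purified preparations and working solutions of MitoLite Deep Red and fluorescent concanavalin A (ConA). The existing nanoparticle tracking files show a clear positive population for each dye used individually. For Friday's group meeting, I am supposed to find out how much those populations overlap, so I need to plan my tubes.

A single cocktail is tempting, but distinct targets don't guarantee compatibility. ConA added alongside MitoLite can hide almost the whole MitoLite population, and I would wrongly report no overlap.

I'll therefore start with MitoLite only, guessing an hour in the dark, then pipette in ConA without washing and wait another hour. Each preparation also needs two single-dye tubes with matching concentrations and exposure times. I'll normalize fluorescent counts to scatter and compare dual against single for both channels. If either falls beyond replicate noise, I'll try delaying ConA further or using less.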